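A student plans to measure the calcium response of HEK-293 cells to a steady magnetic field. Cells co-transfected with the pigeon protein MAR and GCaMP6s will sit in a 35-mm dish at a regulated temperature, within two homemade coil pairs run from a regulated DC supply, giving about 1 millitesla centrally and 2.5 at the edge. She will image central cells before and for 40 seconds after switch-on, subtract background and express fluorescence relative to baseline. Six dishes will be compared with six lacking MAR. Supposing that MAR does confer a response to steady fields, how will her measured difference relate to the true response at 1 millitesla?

Both groups share the coils, indicator and imaging, so bleaching and direct optical effects should largely cancel. A stimulus acting only through MAR would not cancel, however, which makes field fluctuations worth sizing. Even switching on 1 millitesla within a millisecond induces only roughly 5 millivolts per metre at a radius of one centimetre. That is about 0.1 microvolt across a cell, far below the millivolts needed to affect channel gating. Ripple from a regulated DC supply should induce less still, and is a tiny fraction of the steady field.

The stronger field at the edge could inflate the result if those cells were sampled or signalled strongly to the centre. However, only central cells are imaged, across an area where the field varies little, and the edge is over a centimetre away, too far for appreciable diffusion or ordinary calcium wave spread in 40 seconds. Temperature regulation and the matched controls address coil warming.

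Her measured difference should therefore be a fair estimate of the MAR-dependent response to a steady field of about 1 millitesla, with no substantial systematic inflation. It should be reported as the relative GCaMP6s fluorescence change over the first 40 seconds.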